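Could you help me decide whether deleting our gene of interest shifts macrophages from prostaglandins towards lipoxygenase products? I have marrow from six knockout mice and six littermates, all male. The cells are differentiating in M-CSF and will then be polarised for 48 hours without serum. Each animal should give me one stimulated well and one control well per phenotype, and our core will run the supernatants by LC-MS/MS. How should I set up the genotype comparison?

Your comparison needs measurable products from both pathways, so settle the trigger first. The customary A23187 ionophore pulse (2.5 µM, 15 minutes) can stimulate these macrophages so weakly that genotype differences stay below detection. Use sterile-filtered Staphylococcus aureus-conditioned medium, which tends to give substantially more cyclooxygenase and 5-, 12- and 15-lipoxygenase products. Apply one batch at 1% v/v in PBS with 1 mM calcium chloride for 3 hours at 37 °C, giving controls 1% uninoculated broth. Experience differs between labs, so confirm that each class rises above control before comparing protein-normalised amounts between genotypes.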